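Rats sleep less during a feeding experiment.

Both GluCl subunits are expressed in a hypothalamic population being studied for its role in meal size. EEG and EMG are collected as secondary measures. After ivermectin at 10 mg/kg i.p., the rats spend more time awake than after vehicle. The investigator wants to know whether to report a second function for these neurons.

Withhold that claim, because ivermectin alone may be responsible. In mice, 10 mg/kg can raise wakefulness and cut NREM and REM sleep. Sparse evidence suggests that 5 mg/kg silences cells while sparing control sleep, whereas 2.5 mg/kg leaves sleep unchanged despite both subunits. Rats need their own dose range established. Find a dose that leaves sleep intact in rats expressing only the nonfunctional β subunit, and verify silencing in two-subunit rats. Rerun both groups, and attribute to the neurons only the difference between their ivermectin-minus-vehicle changes.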